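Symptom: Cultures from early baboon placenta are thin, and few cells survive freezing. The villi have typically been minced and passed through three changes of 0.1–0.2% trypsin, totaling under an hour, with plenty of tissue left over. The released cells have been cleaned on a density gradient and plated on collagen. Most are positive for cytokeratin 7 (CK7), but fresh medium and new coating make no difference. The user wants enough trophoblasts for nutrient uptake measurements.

Such cultures can arise when digestion ends before most of the useful trophoblasts have left the villi. In early rhesus tissue, the first mild digests tend to release debris and poorly attaching cells, many positive for both CK7 and vimentin. Plentiful, cleaner trophoblasts follow during roughly minutes 50–200. That guidance comes from a single laboratory, and baboon tissue needs its own pilot.

Remedy: Keep the leftover tissue and give it five more 30-minute rounds in 0.2% trypsin, agitated at 37 °C. Collect all eight supernatants separately and bring each to 10% serum. Filter each, separate it on 30%/65% Percoll for 20 minutes, then wash and count the interface cells. Plate some and freeze some in 10% DMSO.

After 24 hours, stain CK7, vimentin and nuclei together, because CK7 alone hides the double-positive cells. Percent purity is 100 × (CK7-positive − double-positive) / nuclei. In future, pool the rounds that reach 90% and also yield, attach and thaw well. Let a falling yield or a measured rise in vimentin-only cells decide when digestion ends.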